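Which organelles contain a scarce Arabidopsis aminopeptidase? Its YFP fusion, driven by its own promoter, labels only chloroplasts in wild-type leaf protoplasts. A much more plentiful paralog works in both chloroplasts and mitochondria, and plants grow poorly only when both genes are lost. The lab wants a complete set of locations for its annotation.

Such images arise when a compartment's fluorescence exceeds background in one particular genotype. An abundant, redundant paralog can leave a scarce protein undetectable in one compartment, even with more sensitive imaging. It follows that genotype must be varied while the promoter stays fixed. Image the same fusion in paralog-knockout and wild-type protoplasts with matched settings. Since abundance may also limit detection, test a strong-promoter fusion in wild type. Mitochondrial signal in both tests supports targeting, whereas overexpression alone could mean mistargeting. Evidence for this effect is limited, so check wild-type mitochondrial proteomics too.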